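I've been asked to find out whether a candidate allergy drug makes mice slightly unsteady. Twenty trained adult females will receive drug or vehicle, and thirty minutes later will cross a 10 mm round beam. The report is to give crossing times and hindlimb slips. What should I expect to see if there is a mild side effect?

I notice that we'd be interfering with one means of getting somewhere, without recording which means was used. Where a detour exists, the damage looks smaller than it is. Plants with poor cell-to-cell RNA movement can still show the leaf bleaching that reports it, probably because the RNA also travels in sap.

A dosed mouse's detour would be to clasp the beam and crawl, perhaps just as fast and with fewer opportunities to slip. I might see two matching groups and clear a drug that impairs balance. That's only a suspicion, since the evidence comes from a mutant line and other labs' results are mixed.

To settle it, I'll film three trials each at 12, 10, 8 and 6 mm, as an effect could be confined to the middle beams or the narrowest. Using coded videos, I'll score walk, crawl or fail first. Then I'll compare each mouse's walks per attempt, times and slips between treatments at every diameter, and see whether crawls take any longer than walks.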